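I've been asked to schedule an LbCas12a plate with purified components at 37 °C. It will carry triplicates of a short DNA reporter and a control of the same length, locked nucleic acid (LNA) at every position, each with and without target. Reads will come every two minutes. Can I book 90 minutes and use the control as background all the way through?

I'd be treating a protected substrate as inert for a long stretch. Protection often just lowers a rate, and the product then piles up until late baselines read high. That would argue for a short run.

For that to happen, the enzyme needs some remaining ability to cut the strand. Activated LbCas12a can cut fully 2′-O-methyl or phosphorothioate reporters, and partly LNA ones too. With any of those, I might subtract more real signal as the run went on.

Ours has LNA at every nucleotide, though, and short strands of that kind withstand purified LbCas12a for well over 90 minutes. Labs don't all agree about these chemistries, but the ordinary look at the with-target and no-target traces is the check, and those wells are already included. I'll book the 90 minutes, keep the triplicates and use the control throughout.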